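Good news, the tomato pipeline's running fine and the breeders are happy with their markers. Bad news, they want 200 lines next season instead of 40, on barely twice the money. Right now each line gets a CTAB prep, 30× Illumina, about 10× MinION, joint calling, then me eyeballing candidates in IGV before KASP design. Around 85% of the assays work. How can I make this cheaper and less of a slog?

I'd drop routine MinION and cut Illumina to about 8 to 10×. You need to reach 40% of today's cost per line, and that depth is ample for SNPs called jointly across inbred tomato lines. Keep 30× and long reads for key parents or troublesome wild introgressions, and use 15 to 20× for heterozygous material. At 20 to 30×, call small variants from Illumina alone, since 10× of noisy Nanopore reads can blur good calls, especially indels, though it can help at low Illumina depth. That may not hold for your caller or newer chemistry, so check a few current lines both ways against your KASP genotypes.

If the 200 are progeny of a few known parents, you can go much cheaper by sequencing just the parents deeply, then running KASP on the rest, or skimming at about 1× and imputing.

Move to 96-well grinding and plate-based CTAB or bead extraction, and get quotes for reduced-volume libraries, since prep becomes a bigger share of the bill.

Replace most of the IGV work with a script. Keep biallelic SNPs with mapping quality above about 40, normal depth, few heterozygous calls and unique flanks, with no other variants within about 50 bp. Tune it against your past working and failed assays, then eyeball only the borderline ones. An 85% success rate is already respectable, so simply design two or three assays for each essential locus.

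Before committing, downsample your existing 40 lines to 5×, 8× and 10×, rerun without the long reads, and pick the lowest depth that recovers nearly all your validated markers.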